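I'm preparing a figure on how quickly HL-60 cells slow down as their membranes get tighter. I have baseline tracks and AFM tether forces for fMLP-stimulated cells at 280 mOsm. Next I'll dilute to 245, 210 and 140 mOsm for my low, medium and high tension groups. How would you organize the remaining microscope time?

Spend it locating where tension starts rising, because all three groups could sit at baseline. These cells can maintain tether force and polarity even at 140 mOsm, while 70 should raise force and abolish polarity. Data are scant and labs report differing outcomes, so check directly.

Extend your series to 70, adding (280/C − 1) volumes of water for target C, with fMLP fixed. Pull tethers from each cell before dilution and five minutes later. Use the gentlest dose that repeatably increases force, and assign groups by measured force.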